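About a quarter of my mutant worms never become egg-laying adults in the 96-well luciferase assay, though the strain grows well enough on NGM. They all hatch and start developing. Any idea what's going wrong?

My first guess is that the mutant is less tolerant of the well conditions, especially marginal food or aeration, and some animals arrest or enter dauer. Try fresh OP50 at about 10 g/l in S-basal with 5 µg/ml cholesterol, a breathable seal and water in the outer wells. Check the actual temperature inside the reader too, since a few extra degrees can expose a temperature-sensitive phenotype.

The other main possibility is that the same quarter fails on NGM, hidden by healthy siblings. That fraction is just what a heterozygous parent carrying a recessive larval lethal or sterile mutation would give. To distinguish these, split one batch of eggs between wells and individual NGM plates, about 40 each, with wild type alongside. Equal losses point to the strain, so genotype it and rederive it from single mothers. Losses only in wells implicate the assay.

Your existing traces and a look at the wells should narrow it down today. Thin animals with a prolonged second molt suggest dauer, which more food and a lower temperature should reduce. A dip with no recovery suggests a failed molt. Four normal dips suggest sterility, egg retention or simply males, while late, widely spaced dips mean you should record for another day. A steep rise after the last dip suggests vulval bursting, but one replacing that dip can mean unshed pharyngeal cuticle, which some lin-28 strains suffer in liquid despite looking normal on agar. That may not apply to your mutant, so if you see a rise, recover those animals from their wells and check both mouth and vulva by DIC.

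If the losses persist, load extra animals and report the arrested fraction separately from the survivors' timings.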